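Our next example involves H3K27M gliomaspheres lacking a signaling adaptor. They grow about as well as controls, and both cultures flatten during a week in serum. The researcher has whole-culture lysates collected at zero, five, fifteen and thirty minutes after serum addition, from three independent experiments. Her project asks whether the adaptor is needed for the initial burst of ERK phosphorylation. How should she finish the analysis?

Blot the lysates she already has, divide phosphorylated ERK by total ERK, and compare the time courses across her replicates. If she were asking whether cells stay stem-like in serum, early flattening could mislead her. She would then wait four to five weeks for spheres to return and examine them apart from attached cells. But her question concerns the first half hour, long before any die-off or regrowth, and her samples cover that interval. The standard short experiment answers it, and she should report the result as acute signaling.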